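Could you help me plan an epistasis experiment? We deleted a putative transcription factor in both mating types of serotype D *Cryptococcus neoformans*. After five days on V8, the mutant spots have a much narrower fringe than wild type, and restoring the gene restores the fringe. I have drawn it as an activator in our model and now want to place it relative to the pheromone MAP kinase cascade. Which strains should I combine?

Most people would first try rescuing the deletion by stimulating the cascade. That assumes you have an activator, but a cross lacking a repressor can filament by about 8 hours and still finish with a narrow fringe. Complementation would correct either defect, so settle the direction before building strains.

Mix partners equally, match cell counts across genotypes, and dilute until cells lie apart but wild type still filaments. Tilt each suspension along a slide thinly coated with V8 agar. Keep the slides moist at 26°C under the same lighting. Photograph the interior at 100–200× near 8, 18 and 44 hours, timing the first look so that wild type has barely begun. Count filaments per microcolony.

If the mutant starts sooner and has more interior filaments, treat the gene as a repressor and ask whether a cascade deletion abolishes that head start. If it starts later and has fewer, try the rescue. This reversal has had mixed support between labs, so confirm that overexpressing your gene shifts filamentation the opposite way.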